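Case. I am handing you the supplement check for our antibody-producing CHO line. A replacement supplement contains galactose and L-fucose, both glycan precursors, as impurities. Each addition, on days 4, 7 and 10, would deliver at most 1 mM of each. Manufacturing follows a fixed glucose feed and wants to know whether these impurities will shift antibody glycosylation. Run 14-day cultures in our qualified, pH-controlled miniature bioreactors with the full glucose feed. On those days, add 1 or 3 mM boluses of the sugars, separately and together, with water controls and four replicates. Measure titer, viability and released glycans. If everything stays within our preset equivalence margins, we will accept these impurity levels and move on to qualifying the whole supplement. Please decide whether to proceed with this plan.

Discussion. Both sugars can enter the nucleotide sugar pools used for glycosylation, so an effect is plausible, especially on galactosylation. The question for me is whether your design could pass them when manufacturing would show a shift.

Glucose is the first candidate, since it can compete with galactose for uptake and change how much the cells use. A glucose-rich test might hide an effect that appears in a depleted culture, although results on this differ between labs. But manufacturing follows a fixed glucose feed and you are supplying that feed in full, so any such competition belongs to the process you want to predict. A low-glucose arm would answer a different question.

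Accumulation is another possibility, as slowly consumed sugars could build up over three additions. Your boluses fall on the actual addition days, however, so they reproduce that buildup, totaling roughly 3 mM of each sugar at the worst case and 9 mM at the higher dose. The combined arms cover an interaction, while the separate arms identify which sugar is responsible. The added osmolality is modest, water controls match the dilution, and pH control removes a familiar cause of glycan drift.

I also considered whether the measurements could miss a change. Antibodies from ordinary CHO lines are already highly fucosylated, so extra fucose may do little, but that would be a true answer for your product. Released glycans capture both fucosylation and galactosylation. Four replicates is a modest number, yet in an equivalence comparison, excess scatter makes passing harder, and these reactors are already qualified.

Finally, other ingredients in the supplement, such as manganese if present, could strengthen the response to galactose. Pure sugars cannot reveal that, but your subsequent qualification of the whole supplement tests exactly that mixture.

I am confident that the design suits the decision, although I would not promise that the 3 mM galactose arms will be flat. Proceed with the plan unchanged, and if everything stays within the preset margins, accept these impurity levels and move on to the whole supplement.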